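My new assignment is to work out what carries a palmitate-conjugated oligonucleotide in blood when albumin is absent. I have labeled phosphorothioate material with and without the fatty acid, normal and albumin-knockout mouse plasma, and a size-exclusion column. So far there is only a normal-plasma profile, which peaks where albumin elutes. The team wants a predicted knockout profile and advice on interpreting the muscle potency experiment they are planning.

The phosphorothioate backbone is what catches my eye, because it binds proteins without help from palmitate. Histidine-rich glycoprotein (HRG) binds such oligonucleotides at low-nanomolar concentrations and is close to albumin in size. Our existing peak therefore doesn't prove albumin binding, and assuming a move to lipoproteins could overestimate carrier size severalfold.

First I'll measure Kd for both oligonucleotides by fluorescence polarization with 2 nM probe, against albumin, HRG, transferrin, HDL and LDL. The pair will show which interactions need the lipid.

Next comes the step that decides the prediction. For each carrier I'll calculate w = C/Kd, with C as molar binding-site concentration. Its share at trace levels is about w/(1 + Σw). If HRG offered 1 µM of sites at 5 nM, it would score 200, while 10 µM HDL at 300 nM would score only about 33.

Then I'll remove albumin's term, substitute measured knockout concentrations, since other proteins can roughly double, and sum the shares within each elution window. I expect the main peak to remain at 60–80 kDa with little lipoprotein signal.

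I'll check that in whole plasma, with free-probe and unconjugated controls, and titrate both plasmas to compare overall affinity. To identify the carrier, I'll selectively deplete the leading candidate and add it back, looking for loss and recovery of the peak.

For the muscle work, unchanged potency wouldn't show that albumin is normally irrelevant, since another carrier could substitute. I'll suggest testing transport through caveolin-1 and FcRn too, although the case for FcRn is weaker.

The evidence behind my expectation is narrow, and HRG is only a candidate, so the depletion is essential. My calculation is a rough equilibrium guide, the column may lose rapidly dissociating complexes, and scarce carriers may saturate at therapeutic concentrations. I won't assume it carries over to cholesterol conjugates, other backbones or other species.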